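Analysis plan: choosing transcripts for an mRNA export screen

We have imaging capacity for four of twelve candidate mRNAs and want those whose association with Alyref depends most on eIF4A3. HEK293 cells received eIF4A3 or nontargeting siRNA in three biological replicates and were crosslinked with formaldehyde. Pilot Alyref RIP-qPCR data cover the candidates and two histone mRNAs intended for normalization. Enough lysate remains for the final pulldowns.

The ranking will use each amplicon's recovery in a matched control IP as background. Histone normalization could select the wrong candidates. Intronless RNAs as a class crosslink to eIF4A3 and Casc3, and losing eIF4A3 can reduce their Alyref association. If candidate and histone recovery both halve, their ratio stays constant and a dependent transcript is discarded.

1. We will confirm knockdown, then divide every lysate among input, Alyref IP and an IP with an equal amount of matched IgG.

2. All fourteen amplicons will be measured in all fractions. The histone mRNAs will be test transcripts, with no-RT controls to detect genomic DNA.

3. Percent input will equal 100 × f × 2^(Cq_input − Cq_IP), where f is input volume divided by lysate volume per IP. Each condition will use its own input, since knockdown can alter RNA abundance and localization.

4. Enrichment will equal Alyref percent input divided by IgG percent input for that amplicon, and both recoveries will be reported. Where IgG is below the quantification limit, we will substitute the limit and mark enrichment as a lower bound.

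5. Candidates enriched over IgG in nontargeting cells will be ranked by log2(knockdown percent input / nontargeting percent input), averaged across replicates. This keeps tiny IgG denominators from driving the order. The four with the largest consistent decreases will go to imaging.

6. A separate IP after confirmed Alyref depletion will test antibody specificity, which IgG cannot establish. Genuine recovery should fall.

7. Any candidate-to-histone ratio will be labeled a preference for spliced RNA.

Some intronless RNAs appear negative in other laboratories' qualitative assays, and the bias under our protocol may be small. We will measure each histone mRNA's enrichment and accept it as a negative only if recovery lies near IgG and responds to neither depletion.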